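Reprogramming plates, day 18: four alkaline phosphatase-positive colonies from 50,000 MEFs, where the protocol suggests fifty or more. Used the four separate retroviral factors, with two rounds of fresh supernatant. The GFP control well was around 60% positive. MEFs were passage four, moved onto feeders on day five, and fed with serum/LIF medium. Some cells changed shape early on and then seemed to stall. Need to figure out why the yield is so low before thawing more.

My best bet is that the MEFs were nearing senescence. Passage four is late for reprogramming, especially in atmospheric oxygen, and early shape change followed by stalling fits. Before thawing, I can check three things.

- I'll look at the stalled cells. Large, flat, nondividing cells point to senescence, which calls for passage one or two MEFs, ideally in 3 to 5% oxygen.
- Delivery may be limiting too. At 60% per virus, only about 13% of cells get all four, and GFP says nothing about each factor's titer. I'll infect spare fibroblasts and stain for each factor at 72 hours, then remake any weak virus from verified plasmid.
- Small, proliferating clusters would suggest partial reprogramming. I'll switch any unfixed plates to 15% knockout serum replacement with LIF and 50 µg/mL vitamin C, and keep them until day 28.

For the repeat, I'll use the youngest MEFs, infect at about 30% confluence with 4 to 8 µg/mL polybrene, and aim for over 80% GFP, adding a 45-minute spin at 800 g if needed. After replating, I'll compare serum against serum replacement plus vitamin C, feed daily and score Nanog, since alkaline phosphatase overcounts.

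If yield stays low, I'll move to a polycistronic vector such as STEMCCA. Any good live colonies are worth picking now.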